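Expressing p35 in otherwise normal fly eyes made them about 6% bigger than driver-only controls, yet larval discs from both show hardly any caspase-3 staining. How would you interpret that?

Most likely p35 is blocking normal cell death that your larval stain doesn't capture. The main wave in the eye comes in the pupa, when roughly 2,000 surplus interommatidial cells are removed, mostly around 24 to 36 hours after puparium formation at 25 °C. Caspase-3 staining can also underdetect normal larval death, even when it shows induced death well.

I would consider three explanations, with the order depending on your driver:

- Pupal lattice cells are being spared. This is well established for GMR-driven p35, although extra lattice cells need not enlarge the eye much. It predicts the same number of ommatidia with more cells between them.
- Larval progenitors are being spared. Their death just ahead of the furrow may escape your antibody, and corpses are cleared within hours, so a few visible at any moment can represent a substantial total. This could increase ommatidial number with an early driver such as ey-GAL4, but is unlikely with GMR, which acts behind the furrow.
- The difference comes from background or rearing. Crowding, body size or the UAS stock's background can easily produce 6%, and GMR-GAL4 itself can disturb the eye.

The quickest check is to count ommatidia and measure eye area in about 20 adults of one sex per genotype, normalized to thorax or tibia length. Use density-matched vials from three independent crosses, and add UAS-p35 alone and the driver with UAS-lacZ. If the difference disappears against those controls, there is no size effect to explain.

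With an early driver or extra ommatidia, stain control discs for cleaved Dcp-1 (1:200), with phalloidin to locate the furrow, and look for a band just anterior to it. It doesn't appear in everyone's hands, so check your own stocks, and don't take a blank as proof that nothing dies.

Next, stain retinas at about 42 hours for Dlg or E-cadherin. Normally each ommatidium is surrounded by six secondary pigment cells, three tertiaries and three bristles, shared with its neighbors, so extras are easy to score. Collecting white prepupae gives you timing to within an hour.

To see the pupal death directly, use TUNEL at around 28 hours. Cleaved caspase antibodies can still label cells protected by p35, so they are a poor test of whether it worked.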